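Can a reliable identification rule fail just by being moved? The usual surface markers for dendritic cells work in mouse small intestine, but in colon they also select a kind of macrophage, and the count is inflated. Any identifying feature may turn out to be shared once it meets candidates absent from its original testing.

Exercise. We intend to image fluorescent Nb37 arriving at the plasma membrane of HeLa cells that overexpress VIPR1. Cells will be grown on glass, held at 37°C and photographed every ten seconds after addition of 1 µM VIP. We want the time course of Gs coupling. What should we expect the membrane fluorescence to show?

Solution. Nb37 recruitment is the identification rule, and Gq/11 activity may slip through it as the macrophages do. Expect a rise, but suspect that its early part exaggerates Gs. In HEK293 luminescence assays, VIPR1 produces a fast, short-lived Gq/11 component at this membrane. Whether HeLa imaging shows the same needs checking.

Neither Nb37 nor the alternative sensor KB1691 can be assumed to report Gs alone when a receptor also couples to Gq/11. Give some dishes the Gq/11 inhibitor YM-254890, at 1 µM for 30 minutes, and keep it in the imaging medium and any perfusate. Compare them with DMSO-treated dishes. If the suspicion is right, the early rise should shrink. Use the trace with inhibitor as the Gs time course.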